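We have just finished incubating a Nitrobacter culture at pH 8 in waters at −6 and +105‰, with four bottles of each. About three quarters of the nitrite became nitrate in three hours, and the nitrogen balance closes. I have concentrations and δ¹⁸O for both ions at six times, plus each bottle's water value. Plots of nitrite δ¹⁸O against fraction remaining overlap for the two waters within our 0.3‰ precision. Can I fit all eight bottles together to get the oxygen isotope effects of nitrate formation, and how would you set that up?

Yes, fit them together. Pooling becomes risky when cells rapidly exchange oxygen between nitrite and water, because errors in describing that exchange can make fitted effects depend on the label. Your nitrite follows the same curve in waters 111‰ apart. Appreciable exchange would have separated those curves, so your two waters are enough.

1. For every sample, compute f, the fraction of the starting nitrite that remains.

2. Remove the contribution of any nitrate present at the start. With C as nitrate concentration and δ as its δ¹⁸O, the accumulated new nitrate has δnew = (Cδ − C₀δ₀)/(C − C₀). Propagate the errors, which will be largest early on.

3. Describe the remaining nitrite with δnitrite ≈ δnitrite,0 − εoxidation ln f, taking positive effects as normal.

4. Describe the nitrate forming at each moment as ⅔δnitrite + ⅓δwater − E. Here E = ⅔εoxidation + ⅓εwater, and εwater is the effect on incorporating water oxygen. Because you sampled accumulated product, replace δnitrite with its average over the reaction so far, δnitrite,0 + εoxidation[1 + f ln f/(1 − f)].

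5. Fit both ions in all eight bottles with one εoxidation and one E. Use each bottle's measured water and starting values, and weight the observations by their uncertainties. Allow either sign, so that the data decide whether fractionation is inverse.

6. Check the residuals by time and bottle, as you would for any fit. At matching f, new nitrate should differ between treatments by about one third of the water difference, or 37‰. If you use priors, compare them with the posteriors to see what the data constrain.

7. Report εoxidation and E with intervals that reflect variation among bottles. Obtain εwater as 3E − 2εoxidation, carrying through their covariance, and expect it to be less precise than E.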